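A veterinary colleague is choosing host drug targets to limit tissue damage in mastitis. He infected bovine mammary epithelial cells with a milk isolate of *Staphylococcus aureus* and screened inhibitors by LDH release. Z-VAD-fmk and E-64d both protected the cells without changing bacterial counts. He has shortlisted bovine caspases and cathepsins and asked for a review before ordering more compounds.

This shortlist could credit two host enzyme families with the work of one bacterial protease. Staphopain A promotes epithelial death, and both Z-VAD-fmk and E-64 inhibit the purified enzyme. Early bacterial counts stay normal without it.

How much this explains inside cells is unknown, so retest both compounds with wild-type, staphopain A-deficient and complemented strains, waiting until the mutant causes measurable lysis. Compare 1 − (drug LDH / vehicle LDH) after subtracting uninfected backgrounds. Retained protection indicates another target, while lost protection fits direct inhibition or downstream host enzymes. Confirm host candidates by knockout before ordering.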